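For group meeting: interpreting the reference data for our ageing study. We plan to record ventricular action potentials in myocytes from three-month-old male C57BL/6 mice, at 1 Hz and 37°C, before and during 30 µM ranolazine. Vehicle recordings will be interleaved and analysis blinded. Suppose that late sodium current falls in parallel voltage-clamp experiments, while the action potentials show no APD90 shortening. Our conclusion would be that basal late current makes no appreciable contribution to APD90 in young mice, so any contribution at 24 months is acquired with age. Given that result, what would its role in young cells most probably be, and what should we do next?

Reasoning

Reading an unchanged APD90 as no contribution requires ranolazine to remove late sodium current without affecting opposing currents. Blinding and interleaved vehicle address bias and drift, and voltage clamp confirms that the target is inhibited, but none establishes selectivity.

The familiar complication is block of IKr, which offsets shortening in larger mammals. Adult mouse ventricle relies little on IKr, so that explanation is weak here. This does not make the drug selective in mice, though. Their repolarization depends on transient outward, slowly inactivating and steady potassium currents, and 30 µM is high enough for ranolazine to affect several channel types. Even slight inhibition of those outward currents could conceal shortening, although the responsible channel cannot be identified from these data.

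The alternative is that the mouse action potential is too brief for late sodium current to matter. Yet APD90 falls in its slow final phase, after a low plateau where sodium channels can still pass current and small changes in net current can shift timing appreciably. The voltage-clamp result would also show that young cells have a basal late current to inhibit.

The more probable reading, held with moderate confidence, is that late sodium current modestly lengthens APD90 in young cells and that ranolazine's other actions mask its removal. Shortening at 24 months could then reflect growth of an existing contribution or altered potassium currents, so it would not demonstrate a newly acquired role.

The next step is to repeat the recordings at both ages with low micromolar tetrodotoxin, which spares potassium channels, confirming late current inhibition and checking that the upstroke is largely preserved. Shortening in young cells would support masking, while a second, precisely estimated null would support the proposed conclusion.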